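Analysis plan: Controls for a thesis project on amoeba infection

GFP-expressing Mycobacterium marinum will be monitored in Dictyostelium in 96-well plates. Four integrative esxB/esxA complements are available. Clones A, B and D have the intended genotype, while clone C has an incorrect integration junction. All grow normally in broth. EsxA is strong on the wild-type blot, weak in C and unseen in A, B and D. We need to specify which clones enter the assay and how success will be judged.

The customary choice is the clone with the best EsxA band, but that would favor a faulty integrant and exclude three potentially working controls. Growth in amoebae seems to require so little EsxA that a blot can miss a sufficient amount.

We will therefore drop C, and test and report A, B and D. Our working expectation is that they will grow much like wild type. Because that expectation has little direct evidence behind it, each must demonstrate rescue.

At least three independent infections will include these clones, wild type and the deletion mutant at comparable initial loads. Fluorescence will be followed at 25°C and expressed relative to time zero. The 72-hour fold changes will give a rescue fraction, (complement − mutant)/(wild type − mutant), with uncertainty estimated across infections. Success means consistently exceeding the mutant's value of zero and nearing the wild-type value of one. Failure will prompt thin-layer chromatography for the envelope lipid PDIM.

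Blots will be presented as expression data only, and rescue will not be taken to prove normal secretion.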